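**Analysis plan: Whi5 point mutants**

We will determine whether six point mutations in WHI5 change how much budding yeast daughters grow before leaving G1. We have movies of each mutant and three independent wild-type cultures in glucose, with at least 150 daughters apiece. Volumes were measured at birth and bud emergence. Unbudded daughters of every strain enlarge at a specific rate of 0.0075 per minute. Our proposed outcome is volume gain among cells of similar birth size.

Volume gain can misrepresent G1/S control when strains grow at different rates. Daughters of a given birth size wait about equally long despite moderately slower growth, so a slow strain gains less and appears to exit early. All our strains enlarge at 0.0075 per minute. Log gain is therefore the same multiple of G1 duration in each, and we will use the proposed outcome.

1. We will include daughters born at least 100 minutes before recording ends, so that cells with long G1 phases are not preferentially dropped. Each strain must retain at least 100.
2. We will calculate ln(V_bud/V_birth) for every daughter.
3. For each mutant, we will find where its central 80% of birth volumes overlaps that of wild type and divide this interval into ten bins of equal width. Matching is needed because small newborns normally grow proportionally more before budding.
4. We will subtract the wild-type median log gain from the mutant median within each bin. The average of these differences will be the allele's score.
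5. We will perform a rank-sum test per bin and combine the results by Fisher's method, with an initial threshold of 0.001.
6. We will put the independent wild-type cultures through the same comparison to gauge false positives and set the smallest effect worth reporting.
7. We will confirm alleles that pass both criteria in new movies of 300 daughters.

A negative score will be read as earlier exit, consistent with weaker inhibition by Whi5. A positive score will be read as later exit, consistent with stronger inhibition. Because our endpoint is the visible bud, the report will note that these measurements alone cannot distinguish a change in commitment from a change in bud emergence.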